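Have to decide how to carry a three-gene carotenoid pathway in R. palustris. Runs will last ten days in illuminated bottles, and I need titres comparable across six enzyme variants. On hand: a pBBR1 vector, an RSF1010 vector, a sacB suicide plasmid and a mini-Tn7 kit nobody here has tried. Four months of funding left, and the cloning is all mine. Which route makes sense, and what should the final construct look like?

I'd integrate the pathway into the chromosome with the sacB plasmid. Over ten days, plasmid loss and copy number differences could swamp the differences between your variants, and antibiotic selection is hard to trust that long. Allelic exchange is well established in R. palustris, whereas troubleshooting an untried Tn7 kit could eat a month.

Build one operon with a moderate constitutive promoter and a separate ribosome binding site for each gene. Flank it with terminators and about 1 kb of homology on each side, targeting a gap between convergent genes. Keep everything identical except the variant's coding sequence, and make that position a Golden Gate slot. A small common tag, if the enzyme tolerates it, lets you distinguish poor expression from poor activity. Include a control lacking that enzyme.

Settle the host background before cloning. Native carotenoid synthesis competes for precursors and can modify your product, so you may need to delete the competing branch, for example crtC and crtD if you start from lycopene. Inserting your operon in their place does both jobs at once, but check that the strain still grows well in the light.

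Conjugate all seven constructs in parallel from S17-1, purify the single crossovers, grow without selection and plate on 10% sucrose. Screen about twenty colonies each across both junctions, since many will be revertants or sacB mutants. Sequence the inserts and keep three independent clones. Budget three weeks for cloning and five for integration, leaving two months for runs and slippage.

Meanwhile, put one variant on pBBR1 to confirm that the pathway makes detectable product. Use a gentamicin marker at 300 µg/mL, because in CGA009 kanamycin maintains some cargoes poorly even while the culture grows. That plasmid is also your fallback if integration stalls by week eight or single-copy titres are too low. Gentamicin's advantage is less certain in the light, so measure retention at harvest, and check each variant's copy number by qPCR against a single-copy chromosomal gene. I'd skip RSF1010.

For the runs, use LEDs with infrared output or tungsten lamps, control the temperature and rotate bottle positions. Extract in dim light and quantify by HPLC, per litre and per gram dry weight, because native pigments confound simple absorbance readings.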